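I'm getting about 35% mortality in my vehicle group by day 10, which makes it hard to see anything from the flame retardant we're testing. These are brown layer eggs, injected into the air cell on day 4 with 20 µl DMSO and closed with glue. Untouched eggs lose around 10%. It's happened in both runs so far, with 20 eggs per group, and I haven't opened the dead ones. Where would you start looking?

I'd start with the DMSO, and especially whether eggs stand blunt end up after dosing, for example while the glue dries. Your untouched losses are normal, so the eggs and incubator are probably fine.

1. For solvent toxicity, expect deaths within a day or two of dosing. A day 4 embryo floats just beneath the air cell, so even a few minutes upright may expose it to concentrated DMSO. Seal each egg and lay it on its side before starting the next, then incubate horizontally. If you already do, or losses persist, drop to 5 to 10 µl if solubility allows, or try corn oil, which suits many lipophilic flame retardants.

2. Injection injury or chilling also kills early, sometimes with bleeding. Mark the air cell with a bright candler, dose only live embryos, limit the needle to about 3 mm so it doesn't pierce the inner membrane, and return eggs within 10 minutes.

3. Glue can contribute, especially cyanoacrylate or solvent-based types. Switch to a dab of melted paraffin wax or tape.

4. Contamination tends to give scattered deaths with cloudy or smelly contents. Wipe the site with 70% ethanol and use sterile needles.

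Open any dead eggs you still have and stage the embryos, since deaths before day 4 cannot be from dosing. Then run about 20 viable eggs each as untouched, drilled and sealed, 20 µl saline, 20 µl DMSO and 5 µl DMSO, laying each down at once and candling daily to day 10. The effect of position is uncertain, so if yours have been waiting upright, add a 20 µl DMSO group that waits as before. Losses with drilling alone implicate the seal or handling, with saline the injection, and only with DMSO the solvent. Groups this small reveal only large differences, so confirm the best condition before resuming. If air cell dosing stays harsh, try yolk injection before incubation.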